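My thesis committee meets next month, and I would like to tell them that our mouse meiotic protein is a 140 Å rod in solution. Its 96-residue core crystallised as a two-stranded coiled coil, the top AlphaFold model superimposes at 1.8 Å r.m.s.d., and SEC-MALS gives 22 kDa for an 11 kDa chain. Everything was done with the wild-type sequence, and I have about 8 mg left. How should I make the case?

Spend some of that protein on SEC-SAXS, which records X-ray scattering as the sample leaves a sizing column. Your 22 kDa establishes two chains, but they could be straight or bent double into a short four-helix bundle. The superposition cannot exclude this, because prediction and crystal growth sometimes choose the same alternative among nearly equivalent packings.

Start by confirming that the mass holds from, say, 0.5 to 5 mg/ml, and collect scattering where the sample is essentially all dimer. Extract the maximum dimension from P(r). Next, plot ln[qI(q)] against q² and fit the straight portion below qRc ≈ 1.3. Its gradient is −Rc²/2, where Rc is the cross-sectional radius.

Show the committee those two values together. Your claim holds up if they are near 140 Å and 8–9 Å and a complete rod model fits the whole profile. A particle near 70 Å with a radius of 10–14 Å suggests that each chain supplies two helices, so you would need to build and fit that arrangement.

If beamtime comes too late, present the rod as the crystal structure and leave its solution shape open.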